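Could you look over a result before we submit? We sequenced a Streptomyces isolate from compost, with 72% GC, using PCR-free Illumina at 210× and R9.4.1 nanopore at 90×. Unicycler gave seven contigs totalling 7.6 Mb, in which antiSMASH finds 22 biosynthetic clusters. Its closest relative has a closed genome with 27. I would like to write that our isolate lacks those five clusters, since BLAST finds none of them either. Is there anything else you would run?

Yes, I would reassemble before making that claim. Unicycler builds its graph from Illumina reads and uses nanopore reads mainly to find paths through it. At 72% GC, whole clusters can be poorly represented in that graph and stay missing, even with deep PCR-free data. The loss can exceed a tenth of the genome. BLAST searched the same contigs as antiSMASH, so it shares the blind spot.

1. Assemble the nanopore reads alone with Canu. This step matters most. Repeat with subsets to see whether length and contiguity level off, which may take around 70× at your GC content.
2. Polish with the Illumina reads using Pilon. Indels from R9.4.1 reads can both hide clusters and create false calls. Distrust frameshifts wherever short reads do not map uniquely, because those stretches remain uncorrected.
3. Align this assembly to the Unicycler one. Discount contaminants and duplicated contig ends, then calculate (long-read length − hybrid length) / hybrid length. Extra sequence with normal nanopore depth and little Illumina depth suggests library bias.
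4. Run antiSMASH on both, since either can miss a call. Pair clusters by nucleotide alignment, as frameshifts obscure protein matches. Flag split clusters and those at contig ends before counting.
5. Map the raw nanopore reads to the relative's genome and inspect all five loci. Coverage throughout a cluster indicates that your isolate has it. No cluster-specific coverage supports absence, especially if reads join the two flanks.
6. Write "absent" only where the long-read assembly and raw reads agree. For unresolved cases, write "not detected in this assembly" and name the assembler.

The evidence for such losses is limited and labs report mixed results. Hybrids can be nearly complete at about 30–68% GC, so let steps 3–5 tell you whether your own isolate is affected.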